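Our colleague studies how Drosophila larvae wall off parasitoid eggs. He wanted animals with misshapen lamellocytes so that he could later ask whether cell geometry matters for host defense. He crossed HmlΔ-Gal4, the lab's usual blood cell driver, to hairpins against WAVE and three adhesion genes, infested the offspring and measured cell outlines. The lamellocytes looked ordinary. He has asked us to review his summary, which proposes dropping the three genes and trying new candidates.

Dropping these genes would treat them as dispensable when their proteins may never have been removed. HmlΔ-Gal4 is off in lamellocytes. The WAVE cross could not expose this problem, because lamellocytes keep their shape even when WAVE or Arp2/3 is lost. He should repeat the work as follows.

1. Switch to Tep4-Gal4 (Bloomington 76750), ideally with UAS-Lifeact-GFP. This is the change that matters most. Although familiar as a progenitor driver, it also depletes protein in lamellocytes while sparing plasmatocytes. Substituting atilla-Gal4 would give later, weaker expression, and Hemese-Gal4 would also affect plasmatocytes.
2. Include frl, Rac2 or Cdc42 RNAi as the positive control and luciferase RNAi as the negative. Interpret the candidates only if the positive control produces stellate lamellocytes.
3. Cross at least two hairpins per candidate, rear at 25°C and infest as before.
4. Bleed third-instar larvae. Leave out prepupae, whose lamellocytes are larger and more elongated. Let cells spread for one hour on glass coated with 0.5 mg/ml concanavalin A, then fix and label with phalloidin and anti-Atilla.
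5. Record area and calculate circularity as 4π × area / perimeter². Count dorsal ruffles separately, since they can increase without altering the outline.
6. Stain for each target that has an antibody. Signal should be largely gone from lamellocytes and retained in nearby plasmatocytes. Confirm that Atilla and GFP intensities match the negative control.
7. If lamellocytes become scarce, retest with a later driver, because the gene may be needed in progenitors.
8. Run a separate encapsulation assay before linking any shape defect to weaker defense.

Depletion with Tep4-Gal4 is established for Frl and WAVE, so his adhesion proteins need their own checks. Its advantage over atilla-Gal4 rests on reporter intensity rather than knockdown. He can check expression by crossing both to the same nuclear reporter and measuring background-normalized fluorescence in lamellocytes.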